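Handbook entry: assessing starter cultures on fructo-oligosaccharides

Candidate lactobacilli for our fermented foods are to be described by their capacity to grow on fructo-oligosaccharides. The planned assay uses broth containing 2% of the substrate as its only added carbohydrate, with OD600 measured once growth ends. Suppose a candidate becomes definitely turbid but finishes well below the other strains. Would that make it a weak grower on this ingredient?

Most people would first repeat the assay or add more sugar. Neither reveals whether less sugar gives a higher OD. That happens with *Bifidobacterium infantis* ATCC 15697 on 2′-fucosyllactose in modified MRS microplates, where 0.4–0.8% gives almost twice the OD of 2%. With lactobacilli on fructo-oligosaccharides, treat it as a possibility to test.

1. Record growth as positive if it clearly exceeds the sugar-free control. Only the grade remains open.
2. Regrow at 0.2, 0.4, 0.6, 0.8, 1, 1.5, 1.8 and 2%. A series is needed because any single dose may lie above or below the optimum.
3. Keep broth strength equal, so that nutrient dilution cannot imitate a sugar effect.
4. Resuspend at 72 hours before reading OD, because sediment distorts the measurement.
5. Measure pH, since low OD alone does not demonstrate acid inhibition. If high-sugar wells are thinner and more acidic, repeat with extra buffer. If they are no more acidic, acid alone is unlikely.
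6. Grade near the candidate's peak and note the concentration. Enter "weak" only if that best reading is also low.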